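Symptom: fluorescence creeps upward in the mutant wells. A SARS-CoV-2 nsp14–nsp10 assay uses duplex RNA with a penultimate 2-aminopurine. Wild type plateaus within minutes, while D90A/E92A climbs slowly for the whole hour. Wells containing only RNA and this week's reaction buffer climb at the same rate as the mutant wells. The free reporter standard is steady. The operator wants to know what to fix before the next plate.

Traces like these arise when RNA breaks down and releases its reporter, which is over tenfold brighter when free. The steady standard argues against instrument drift, so the usual suspect is RNase in a shared reagent.

That diagnosis needs more care when D90A/E92A rises above a flat blank. The mutant may retain nsp10-dependent activity, although results differ between laboratories for unknown reasons. In that situation, you would test each separately purified subunit alone and then together before blaming contamination.

Here, however, the wells without protein climb just as fast. The mutant cannot cause a signal in wells that never received it, and adding it produces no extra rise. Proceed with ordinary contamination troubleshooting.

1. Set aside this week's buffer, clean the pipettes, and open fresh RNase-free water, tips, and plates.
2. Incubate 10 µM RNA without protein in the old buffer and in fresh buffer, each with 2 mM magnesium, at 30°C. Follow both for an hour, exciting at 310 nm and reading at 380 nm.
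3. If only the old buffer gives a rise, discard it. If both do, try a new RNA aliquot and replace the remaining shared stocks one at a time. A denaturing gel can confirm degradation.
4. Once the blank stays flat, repeat the enzyme plate and read well past the wild-type plateau.
5. Convert the readings with (F − F_RNA)/(F_free − F_RNA), where the standards are equimolar intact RNA and free reporter. Compare lags and subsequent slopes per unit enzyme.

For the present plate, record that mutant activity was not detected above background, and state the conditions and the detection limit, which the drifting blank will have worsened. Use the clean repeat to check how your own mutant preparation behaves.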